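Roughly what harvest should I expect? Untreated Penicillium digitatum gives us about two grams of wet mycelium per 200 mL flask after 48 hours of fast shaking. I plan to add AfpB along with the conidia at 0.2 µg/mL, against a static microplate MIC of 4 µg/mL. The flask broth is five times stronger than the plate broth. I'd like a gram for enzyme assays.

Any forecast from that MIC assumes that sensitivity stays put when the way of growing the organism changes. It need not, so a small fraction of an inhibitory dose can be fully inhibitory elsewhere.

For this protein and fungus, expect no measurable harvest. You would be at MIC/20, and in strongly shaken cultures dosed from the outset, a third of that can block growth, richer broth notwithstanding. Even near MIC/130, your two grams would shrink to about a tenth of a gram. The reason is unknown.

To get your gram, first titrate in those same flasks, halving from 0.25 µg/mL down to about 0.004 µg/mL, alongside an untreated culture. Weigh at 48 hours, choose a reproducible, partly inhibitory dose, probably well below 0.04 µg/mL, and pool as many flasks as its yield requires.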